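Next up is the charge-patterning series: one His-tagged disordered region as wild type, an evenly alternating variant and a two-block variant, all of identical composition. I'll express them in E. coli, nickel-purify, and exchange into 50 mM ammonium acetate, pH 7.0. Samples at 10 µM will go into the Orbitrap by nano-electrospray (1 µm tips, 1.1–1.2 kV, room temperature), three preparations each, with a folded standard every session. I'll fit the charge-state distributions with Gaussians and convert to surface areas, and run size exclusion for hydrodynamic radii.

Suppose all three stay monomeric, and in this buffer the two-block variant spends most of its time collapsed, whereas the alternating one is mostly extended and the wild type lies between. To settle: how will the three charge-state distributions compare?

What sets the charge here is largely how much surface a chain exposes as it leaves the droplet. Compact chains carry fewer charges, while extended ones carry more and give broader distributions. My three proteins share their mass, tag and ionisable residues, so the usual compositional differences cancel.

Charge placement doesn't automatically cancel, though. Could the two-block chain pair its opposite charges in the shrinking droplet and emerge with low charge whatever its original shape? That could exaggerate its compact population. But it is already mostly collapsed in this buffer, so the effect would reinforce the true order. Collapse after desolvation would change its shape while generally leaving its charge alone. To reverse the ranking, spraying would have to selectively unfold the two-block chain or collapse the alternating one, overriding a large solution difference. With gentle nanospray from the same buffer, I think that unlikely. Size exclusion gives me an independent check, ideally in that same ammonium acetate, since extra salt would screen the attraction between blocks.

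The calibration is where I would trust cancellation less. A folded standard tracks drift between sessions, but it doesn't establish that disordered chains follow the same relation between charge and surface area. Compact and extended ions may also be transmitted and detected with different efficiencies. These effects could noticeably shift fitted areas and population fractions, but they act in the same direction across the series and should preserve its order.

I expect the two-block variant to have the lowest average charge, with most intensity in a narrow, low-charge envelope at high m/z. The alternating variant should have the highest average charge and the largest broad, high-charge component, with the wild type between them. The distributions will probably overlap and may each have several components. Apparent surface areas and hydrodynamic radii should both increase from two-block to wild type to alternating.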